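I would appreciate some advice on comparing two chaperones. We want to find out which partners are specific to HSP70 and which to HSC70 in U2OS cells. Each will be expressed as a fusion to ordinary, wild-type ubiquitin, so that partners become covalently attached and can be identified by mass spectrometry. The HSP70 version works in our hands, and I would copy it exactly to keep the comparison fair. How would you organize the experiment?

Use a common design, but base it on K48R ubiquitin, which has arginine in place of lysine 48. With wild-type ubiquitin in U2OS cells, you should expect a substantial list for HSP70 and close to nothing for HSC70. That would look like a striking difference in specificity, although it comes from the construct. With K48R, both chaperones yield hundreds of partners, and HSC70 can exceed a thousand.

If chains built on lysine 48 are sending HSC70 and its captives to the proteasome, that would account for the benefit of the substitution. Here is the order I would work in.

1. Build the HSC70 trap with K48R before harvesting anything. This matters more than all the later steps, as extra replicates will not repair a failed trap.
2. Make the same change in the HSP70 trap. Do not expect a longer list from it. The purpose is to have the two fusions differ only in the chaperone.
3. For each bait, make a control that carries K48R and lacks ubiquitin's two final glycines (ΔGG). These cannot conjugate, and so define the background.
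4. Sequence all four constructs and express them in parallel. Use a blot to check for similar bait levels and for conjugate ladders with the two active traps.
5. Confirm in a small purification that each trap recovers some known partners above its control.
6. Prepare independent biological replicates, process them together, and run them in mixed order.
7. Call partners against each bait's own ΔGG samples. Then test the difference in enrichment between baits directly, since missing the cutoff on one list does not make a protein specific to the other.

Set the wild-type plasmid aside for this project and run the comparison with the four K48R constructs.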